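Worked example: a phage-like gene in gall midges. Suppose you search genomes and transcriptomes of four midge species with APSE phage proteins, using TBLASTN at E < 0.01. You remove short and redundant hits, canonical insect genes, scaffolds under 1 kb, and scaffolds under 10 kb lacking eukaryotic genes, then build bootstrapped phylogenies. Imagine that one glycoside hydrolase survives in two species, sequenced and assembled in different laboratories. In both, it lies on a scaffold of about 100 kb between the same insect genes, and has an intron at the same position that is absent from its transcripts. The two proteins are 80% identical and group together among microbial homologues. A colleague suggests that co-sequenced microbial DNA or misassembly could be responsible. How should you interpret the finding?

A similarity search establishes that a sequence resembles a microbial gene, but not whose DNA it came from. Treating an assembly as one organism's genome works best for pure cultures or clean tissue. Whole small insects offer no such purity, since they can carry symbionts, phages and fungi. APSE itself infects an insect symbiont, so the colleague's concern is reasonable for an isolated hit.

Contamination, however, would normally produce a separate microbial scaffold. Here the gene lies between insect genes on scaffolds of about 100 kb, so a false join would also be needed. One such join is possible, but two laboratories would have had to make it between the same flanking genes in different species. The proteins are also only 80% identical, which argues against a shared reagent contaminant. Related symbionts could explain that divergence, but not the matching location.

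The intron supplies separate evidence. Its shared position and removal from transcripts indicate eukaryotic processing, assuming ordinary spliceosomal boundaries. Phages can have self-splicing introns and fungi have spliceosomal ones, so splicing alone would not settle ownership. Neither alternative, though, explains the conserved insect neighbours. Reads spanning the junctions and coverage matching the flanks would be easy confirmation, and both are expected.

The finding is best interpreted as a real, transcribed midge gene of microbial origin, most likely acquired horizontally once, before these two species diverged, and then inherited at the same locus. Contamination and misassembly are very unlikely. The identity of the donor depends on the supported neighbours in the tree, since retrieval with an APSE query does not by itself make APSE the source, and the gene's function in the midge remains to be tested.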